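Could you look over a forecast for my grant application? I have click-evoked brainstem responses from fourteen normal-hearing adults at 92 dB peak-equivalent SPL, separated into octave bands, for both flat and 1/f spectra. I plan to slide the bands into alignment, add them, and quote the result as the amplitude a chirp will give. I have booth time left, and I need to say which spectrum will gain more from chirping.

That forecast would probably overstate the benefit and could pick the wrong spectrum. Sliding click responses preserves their size, but a real chirp at this level reduces the basal ones. The likely cause is that loud low frequencies drive the base too, and the chirp puts them out of step with the high frequencies arriving there. A 1/f spectrum strengthens this competing drive while leaving the percentage apical gain about the same. Expect flat chirps to gain more, even for wave V, and 1/f chirps to add little or nothing to wave I.

Spend your booth time on actual chirps, matched to each click in energy and magnitude spectrum. Record both stimuli unmasked and in spectrally matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz, then subtract neighboring conditions. Align each band's two waveforms and integrate absolute amplitude over roughly 2–5 ms for wave I and 5–9 ms for wave V. Compute 100 × (chirp − click)/click and bootstrap across listeners. Realignment alone cannot make this negative. The expected pattern rests on thin evidence, so base your forecast on these recordings.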